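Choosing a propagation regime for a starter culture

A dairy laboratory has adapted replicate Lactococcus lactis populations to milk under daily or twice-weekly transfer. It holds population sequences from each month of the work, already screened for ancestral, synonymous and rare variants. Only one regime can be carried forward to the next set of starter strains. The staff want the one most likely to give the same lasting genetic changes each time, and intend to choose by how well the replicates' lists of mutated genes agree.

A list of everything ever detected in an evolving population mixes enduring mutations with transients, which appear in a single sample. Agreement is usually scored as Jaccard similarity, the number of genes shared divided by the number in either list, so private transients lower it. If they double the combined list, the score halves. The laboratory could therefore reject a regime whose lasting changes are highly reproducible. Screening rare variants leaves any transient that was briefly common, and deducting chance overlap leaves the denominator inflated.

Before choosing, tally the months in which each mutation occurs within its population. Only then assign genes, once using all mutations and once using those found in two or more months. Compare mean similarity between regimes both ways, permuting population labels for significance, and count the genes each population loses.

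Present both comparisons, but decide from the filtered one. If a regime's lead vanishes and its rival had more transient-only genes, that lead is poor grounds for choosing it. Because late arrivals could not recur, also check whether restoring abundant final-month mutations alters the choice.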